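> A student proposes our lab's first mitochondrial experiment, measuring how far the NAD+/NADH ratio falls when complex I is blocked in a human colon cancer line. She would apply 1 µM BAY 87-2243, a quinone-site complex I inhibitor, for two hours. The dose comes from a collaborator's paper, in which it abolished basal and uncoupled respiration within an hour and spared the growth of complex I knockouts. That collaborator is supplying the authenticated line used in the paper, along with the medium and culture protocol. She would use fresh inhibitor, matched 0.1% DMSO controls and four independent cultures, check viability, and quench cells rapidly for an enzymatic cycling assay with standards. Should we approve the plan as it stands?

The dose is borrowed, so I first want to know whether the conditions that made it work come along with it. Inhibitor potency can shift with the cell line, with serum binding and with drift between laboratory stocks. But she is getting the same authenticated line, medium and protocol from the people who established it, and she is making the drug fresh. Respiration stopped within one hour, and she is waiting two. I can't find a gap there that would justify repeating their titration.

Could the ratio move for some reason other than complex I? The loss of uncoupled respiration argues against a mere block of ATP synthase, and the spared knockouts argue against general toxicity at this dose. Growth doesn't exclude every side effect, but a large, separate redox action within two hours seems unlikely. Her viability check covers dying cells, and the DMSO is matched.

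Might the medium hide the response? Pyruvate lets lactate dehydrogenase regenerate NAD+, so it could soften the fall, and I haven't been told whether it is present. Still, she is asking how far the ratio drops in these cells under defined conditions, and any compensation is part of that answer. Similarly, a whole-cell extract mixes compartments and includes protein-bound nucleotide, which would trouble me if she were claiming to measure the free matrix ratio. She isn't.

That leaves the measurement itself, since this is new to us. The ratio can change within seconds of handling, and NADH is the smaller, more easily lost pool. She already has rapid quenching and standards, though, and cycling assays are well established for cultured mammalian cells. Blocking the enzyme should raise NADH, making it easier to measure. Four independent cultures should resolve the sizeable change I expect, perhaps twofold or more, although that figure is only my general sense of respiratory inhibition.

None of my doubts holds up against what she has actually proposed, and I am quite confident she will get an interpretable number. I'll approve the plan as it stands.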